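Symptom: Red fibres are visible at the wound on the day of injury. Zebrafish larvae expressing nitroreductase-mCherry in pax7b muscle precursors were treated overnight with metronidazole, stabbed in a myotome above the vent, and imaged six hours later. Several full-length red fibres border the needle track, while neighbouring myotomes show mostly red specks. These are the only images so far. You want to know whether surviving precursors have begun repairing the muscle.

Likely cause: These are probably existing fibres that were damaged by the needle and absorbed mCherry from ablated cells. They need never have fused with a precursor, and they establish neither survival nor regeneration. Entry of the protein has not been shown directly, and without a pre-wound image you cannot rule out older label. State both limits.

Action: Leave these fibres out of repair counts and record them separately. Repeat with drug and vehicle groups, taking stacks of the same wounded and intact myotomes before stabbing, a few hours later, and daily for three days at unchanged settings. Discard from the repair tally any fibre that was red beforehand, and any whose early, wound-restricted signal fades. Score only durable label arriving when it does in vehicle larvae, usually from one to two days. Clean controls do not validate the early fibres, as the effect takes both cell killing and a wound.

To test survival, count intact mononucleate precursors against vehicle, ignoring mobile phagocytes full of debris. Use a second reporter to find cells that the transgene missed.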